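A geneticist whose yeast lives on two overlapping halves of an essential gene might assume that the arrangement maintains itself. Yet one night without selection for both plasmids can bring back the whole protein, probably because cells that reassemble the gene grow faster.

Similarly, cloned bacterial antiviral systems can emerge broken from an ordinary host, possibly because working copies harm it. In both cases, growth appears to favour cells rid of the very thing under study.

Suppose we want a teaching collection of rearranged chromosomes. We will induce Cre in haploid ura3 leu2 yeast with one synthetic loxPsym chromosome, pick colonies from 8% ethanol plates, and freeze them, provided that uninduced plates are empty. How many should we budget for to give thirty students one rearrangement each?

Here too, growth separates a costly alteration from its inspection, giving unburdened cells an advantage. Recombination is the cost, and cells that escape Cre probably prosper as the repaired yeast and broken clones do. With thirty colonies, most students could have nothing to find.

Empty control plates don't establish rearrangement. For unexplained reasons, unrearranged colonies also appear after induction, and may make up 60–75% of the total. Add a reporter that Cre flips to switch on LEU2, and omit leucine from the ethanol plates. Because this records only Cre activity, check a random sample by PCR across loxPsym sites and sequence several negatives to catch missed changes. Budget for at least thirty divided by the rearranged fraction you measure.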